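Seeing almost no colonies after trying to introduce DNA into Ilyonectria, you might decide that the fungus is intractable and that you need many more plates. Yet replacing the buffer's customary sorbitol with mannitol can make the method work. The reason is unknown, but repeating the sorbitol experiment would never reveal the difference.

An inherited bulk ingredient can govern a result, and replication cannot expose it while every replicate contains it. Let us apply that to a question about sample size.

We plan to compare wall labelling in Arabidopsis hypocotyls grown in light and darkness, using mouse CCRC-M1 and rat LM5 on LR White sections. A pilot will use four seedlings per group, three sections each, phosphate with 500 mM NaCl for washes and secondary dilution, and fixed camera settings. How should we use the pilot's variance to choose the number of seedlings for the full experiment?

Our inherited ingredient is the salt, which comes from CCRC protocols. The resemblance to the fungus is only one of pattern. What we know here, from limited bench experience, is that LM and JIM antibodies can bind inconsistently at this concentration, probably because salt weakens binding. The pilot could therefore give a low LM5 mean and an inflated scatter. We would embed extra seedlings to overcome noise of our own making, and still understate the epitope.

Fix the buffer before estimating variance. Keep 500 mM NaCl for CCRC-M1, but use 100 mM for all LM5 washes and its secondary dilution. Add adjacent LM5 sections at 500 mM, with positive tissue and no-primary controls in both buffers, to test salt before blaming the secondary or the seedlings. Then calculate LM5's sample size from the variation between seedlings at 100 mM, and keep that buffer for the full experiment.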